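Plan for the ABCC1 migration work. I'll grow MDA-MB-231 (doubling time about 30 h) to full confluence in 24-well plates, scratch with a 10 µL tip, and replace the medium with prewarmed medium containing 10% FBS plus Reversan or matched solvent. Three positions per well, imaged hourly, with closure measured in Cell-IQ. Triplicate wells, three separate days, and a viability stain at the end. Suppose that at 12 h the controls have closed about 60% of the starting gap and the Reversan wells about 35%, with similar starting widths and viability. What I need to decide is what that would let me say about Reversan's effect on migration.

Scratch closure combines movement and division, so the first question is whether slower growth could explain the difference. For a gap of roughly 500 µm, each control edge advances 150 µm in 12 hours, against about 90 µm with Reversan. Those rates, around 12 and 7 µm per hour, are reasonable for these cells, and neither gap has closed, so the readout has not saturated.

With a 30-hour doubling time, cell number rises by at most about 32%, and probably less at confluence. Even if Reversan stopped division completely and every new cell among those entering the gap added its full area, control closure would fall only from 60% to roughly 45%. Crowding from behind could add a little, but partial growth inhibition would realistically explain only a few of the 25 points. Similar viability also argues against cell death.

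The result would therefore support saying that Reversan slows MDA-MB-231 migration in this assay, reducing closure at 12 hours by about 40% relative to solvent. The hourly images should show the curves separating early, and a division blocker is unnecessary. Attributing the effect specifically to ABCC1 would need a knockdown or similar evidence, since Reversan also inhibits ABCB1 and may have other targets.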